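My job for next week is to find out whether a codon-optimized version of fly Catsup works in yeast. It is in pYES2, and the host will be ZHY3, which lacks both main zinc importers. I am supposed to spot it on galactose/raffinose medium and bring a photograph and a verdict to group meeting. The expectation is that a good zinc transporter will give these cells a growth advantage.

I need to think about where the zinc comes from. An advantage makes sense for a plasma membrane importer on low-zinc medium. Catsup, though, releases zinc from internal compartments, and it overloads the cytosol even in ZHY3. Small spots could mean that my construct works, so one photograph won't settle this.

What I need is to take zinc away and see the cells recover. I'll pour plain induction plates, others with 20 µM TPEN to chelate it, and others with 3 mM ZnCl₂ to push the opposite way. Each gets tenfold dilutions of Catsup and empty vector, as does a dextrose plate, all at 30 °C.

I mustn't be fooled by the rows merely evening out. TPEN could do that by holding back the vector, so the Catsup spots themselves have to improve. Zinc add-back will check metal specificity, and an equally expressed transport-dead mutant will check burden.

I'll keep the construct even if it grows badly, and present TPEN rescue with selective zinc sensitivity as consistent with transport into the cytosol.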